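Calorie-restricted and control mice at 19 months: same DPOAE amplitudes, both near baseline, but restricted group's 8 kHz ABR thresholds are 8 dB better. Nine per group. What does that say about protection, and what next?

It's a hint of better low-frequency hearing, but it doesn't yet show protection. Old mice can keep near-baseline DPOAEs despite extensive outer hair cell loss, so the groups could still differ in cell survival, and that question remains open until you count. An 8 dB difference is also less than two typical 5 dB steps. If the standard deviation is around 7 dB, nine per group gives a 95% confidence interval of roughly 1 to 15 dB, which is fragile if 8 kHz was one of several frequencies examined.

My first bet is chance or a recording difference. Have the traces rescored blind, and compare each mouse's change from baseline across all frequencies in a mixed model. Protection should appear as controls worsening while restricted mice hold steady, usually with a similar trend at neighboring frequencies. Lean mice can also give larger ABRs, making thresholds easier to call, so compare noise floors and check whether threshold tracks weight within groups. Then retest with the groups interleaved, the same electrode placement and core temperature held at 37°C, since restricted mice cool readily.

If the gap survives, one candidate is better survival of apical outer hair cells, since well-hearing strains can lose these first and 8 kHz maps to that region. Another is preservation of inner hair cells, their synapses or the auditory nerve. Steeper wave I growth in restricted mice, compared at equal levels above threshold, would support that, although modest synapse loss alone rarely shifts thresholds. Check that you have usable DPOAEs at 8 kHz, where mouse emissions are weak, and compare DPOAE thresholds, because loud primaries can conceal an outer hair cell deficit.

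I'd keep the cohort going and repeat both tests at 22 to 24 months, extending to 32 kHz or higher to catch basal decline. Then count inner and outer hair cells separately, along with paired CtBP2 and GluA2 puncta, at the 8, 16 and 32 kHz places, saving the other ear for spiral ganglion counts. Include young mice of the same strain so you can express survival as a percentage of young density at each place. If deaths threaten to leave fewer than six or seven per group, collect earlier. For a confirming cohort, plan on about 15 survivors per group.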